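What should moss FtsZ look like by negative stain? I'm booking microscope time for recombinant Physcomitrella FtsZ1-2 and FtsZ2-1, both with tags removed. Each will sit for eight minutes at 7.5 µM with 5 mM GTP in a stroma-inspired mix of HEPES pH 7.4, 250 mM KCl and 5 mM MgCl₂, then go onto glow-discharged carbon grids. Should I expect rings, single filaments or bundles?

Best answer: Your prediction depends on a few ingredients standing in for a living compartment. Copying its pH and ions doesn't recreate that compartment, and gives no assurance that a purified protein will remain soluble. When it doesn't, images record its response to the buffer and say little about the structures it can build.

With your imitation stroma, expect mostly shapeless clumps. It would be easy to take these for evidence of a dead preparation, or of a missing chloroplast factor, and throw away good protein.

These two isoforms aggregate near neutral pH, and high KCl also brings them out of solution, so your mix is unfavourable on both counts. An Arabidopsis protocol would leave you with the pH problem. The behaviour has no established explanation, but there is a working recipe: 37.5 mM glycine pH 10, 100 mM KCl, 5 mM MgCl₂ and 5% glycerol, with no sodium. Keep the proteins alkaline throughout purification too.

Use your planned concentrations and timing at 25 °C, and leave the glycerol in. Adsorb for 30 seconds, wash three times with water, and stain with 2% uranyl acetate. You can then expect straight bundles from FtsZ1-2, thinner and mostly curved filaments from FtsZ2-1, and neither on control grids without GTP.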